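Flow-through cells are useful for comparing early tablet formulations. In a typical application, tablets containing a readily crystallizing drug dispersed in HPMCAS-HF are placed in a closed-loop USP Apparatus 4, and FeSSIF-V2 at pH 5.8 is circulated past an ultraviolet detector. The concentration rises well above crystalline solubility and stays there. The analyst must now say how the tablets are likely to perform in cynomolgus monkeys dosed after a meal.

That trace represents one pH, whereas the fed monkey's intestine spans roughly 5–6. Toward the bottom of this range, HPMCAS-HF hardly dissolves, and trapped drug can crystallize. Run separate loops at pH 5.0, 5.5, 5.8 and 6.0 for five hours, loading at least twice each medium's crystalline solubility and including a crystalline control. Examine the cell contents by X-ray diffraction. If supersaturation disappears at 5.0–5.5 and crystals form while the control is unaffected, warn of lower, much later fed exposure. Supporting evidence is limited, so confirm with a fed/fasted crossover.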